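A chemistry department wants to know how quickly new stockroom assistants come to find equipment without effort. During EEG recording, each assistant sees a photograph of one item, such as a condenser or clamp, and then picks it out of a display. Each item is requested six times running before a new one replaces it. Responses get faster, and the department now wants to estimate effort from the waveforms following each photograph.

Most people would score the late positive component, taking higher voltage as greater effort. But photographs can evoke a frontocentral negative slow wave in that window. Write voltage as V = B − S, where B is steady activity and S is the negativity's size. Repetition shrinks S, so V rises without added effort. Therefore, first map 475–700 ms, mastoid-referenced, with repetitions pooled. If it shows frontocentral negativity, take signed Cz means, reading rises as shrinkage. Score the N2 (200–250 ms) and N400 (350–450 ms) separately. This wave's link to effort remains unproven.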